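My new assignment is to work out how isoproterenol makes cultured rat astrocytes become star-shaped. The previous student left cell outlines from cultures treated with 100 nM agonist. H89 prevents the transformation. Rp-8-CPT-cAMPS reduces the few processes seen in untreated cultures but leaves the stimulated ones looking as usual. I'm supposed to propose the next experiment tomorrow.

I'll propose 25–30 nM isoproterenol alongside the original dose, with the antagonist held constant. Its effect at rest suggests that it works but gets outcompeted when cAMP climbs, so chasing H89's other targets would be premature. Provided vehicle cultures still respond, I'll ask whether it now reduces the shape change from its own baseline.

I'd consider this even with a Gi-coupled agonist, because CXCL12 rapidly elevates cAMP in CEM T cells, partly through calcium. Competition remains a hypothesis here, so I'll check with a biosensor whether PKA escapes inhibition at 100 nM.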